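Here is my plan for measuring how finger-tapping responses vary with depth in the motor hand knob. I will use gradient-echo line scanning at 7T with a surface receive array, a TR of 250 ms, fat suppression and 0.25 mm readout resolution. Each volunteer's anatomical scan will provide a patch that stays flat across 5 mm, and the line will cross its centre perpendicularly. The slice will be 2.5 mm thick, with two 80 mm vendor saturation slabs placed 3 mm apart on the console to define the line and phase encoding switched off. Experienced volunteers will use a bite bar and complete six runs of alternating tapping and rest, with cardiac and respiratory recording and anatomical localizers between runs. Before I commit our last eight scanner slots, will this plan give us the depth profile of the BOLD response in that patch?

With phase encoding off, each readout point sums everything at that distance across the whole excited slice. Your 0.25 mm samples correspond to cortical depths only if the signal comes from the flat patch. The anatomy is well chosen for that, since a 2.5 by 3 mm line fits inside 5 mm and crosses perpendicularly. Motion is reasonably contained by the bite bar and checked by the localizers, while fast sampling and physiological recordings help with pulse and breathing. Draining veins will weight the response toward the surface, but that is part of the gradient-echo BOLD profile you are asking for.

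The 3 mm width, however, is so far only a console setting. Saturation slabs have gradual edges, and for a given pulse the edge widens in proportion to slab thickness. If the transition were just a tenth of an 80 mm slab, it would span 8 mm, more than your entire patch. Depending on where the vendor defines the edge, you could suppress much of the intended line or admit broad shoulders beside it.

Suppression within the slabs is also imperfect, especially with the uneven transmit field at 7T. For illustration, 3% residual signal across 100 mm of tissue equals the full signal from a 3 mm line. The surface array discounts distant tissue but sees neighbouring folds well, and those include sensorimotor cortex that tapping also activates. Their layers and surface veins would land at the wrong depths in your profile. You could get a smooth, task-locked curve, repeatable over all six runs, that belongs to several pieces of cortex. Neither the localizers nor later analysis would separate them.

I would not commit all eight slots yet. Use the first to image the line in a volunteer with phase encoding on, keeping the same slabs, TR and flip angle, and measure how much signal at cortical depths comes from outside the patch. I expect appreciable leakage, though its size depends on your pulses. Book the remaining seven once that image shows adequate confinement, using sharper saturation pulses if necessary.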